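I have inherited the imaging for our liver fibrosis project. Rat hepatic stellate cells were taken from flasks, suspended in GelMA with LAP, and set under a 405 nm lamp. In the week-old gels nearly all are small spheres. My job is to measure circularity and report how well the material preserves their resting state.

Spheres can appear when cells rest, but also when photocuring kills them. LAP with mild violet light can kill pancreatic stellate cells, probably through radicals, so I need live/dead staining before interpreting circularity. I will also make fresh gels, giving the cells 5 mM neutralized N-acetylcysteine for two hours at 37 °C, then three PBS washes just before harvest. Preloading offers partial protection without obstructing gelation. Whether liver cells benefit is uncertain, so I will include untreated cells and compare survival and branching after seven days.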